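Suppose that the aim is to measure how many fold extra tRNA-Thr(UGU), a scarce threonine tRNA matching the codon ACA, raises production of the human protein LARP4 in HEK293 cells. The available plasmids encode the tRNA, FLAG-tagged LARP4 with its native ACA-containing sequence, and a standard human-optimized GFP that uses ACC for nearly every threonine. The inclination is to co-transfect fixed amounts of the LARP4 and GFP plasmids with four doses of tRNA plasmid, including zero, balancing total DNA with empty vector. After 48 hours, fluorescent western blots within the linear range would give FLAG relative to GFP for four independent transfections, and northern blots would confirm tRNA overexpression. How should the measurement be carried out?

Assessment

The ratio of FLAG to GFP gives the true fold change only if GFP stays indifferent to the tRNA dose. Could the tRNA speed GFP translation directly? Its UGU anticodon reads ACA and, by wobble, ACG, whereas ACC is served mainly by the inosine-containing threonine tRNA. But those are preferences at normal abundance, and we are deliberately raising one tRNA well above its usual level. If threonine decoding is slow, even inefficient help at ACC could matter. Pairing rules cannot tell us whether it does. It is an empirical matter, so far resting on limited experimental evidence, that extra tRNA-Thr(UGU) tends to raise codon-optimized GFP in HEK293 cells, although wobble reading of ACC is only a suspected explanation.

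A rising denominator would conceal part of our effect. If LARP4 rose sixfold and GFP doubled, we would report threefold, however linear the blots. Giving up GFP leaves transfection efficiency uncorrected, but that variation should be mostly random and can be averaged.

We should keep the four doses, four transfections and northern blots, divide FLAG by total protein, and express each dose relative to its matched zero. GFP should be reported as a separate outcome, with a parallel titration lacking LARP4 to reveal its own response. We can be fairly confident that GFP will rise, although the size needs measuring.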